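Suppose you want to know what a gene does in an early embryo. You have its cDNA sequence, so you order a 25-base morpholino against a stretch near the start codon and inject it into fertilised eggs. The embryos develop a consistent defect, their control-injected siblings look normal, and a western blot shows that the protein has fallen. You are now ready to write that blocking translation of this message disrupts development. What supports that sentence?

The blot shows lost protein, but faulty splicing could also explain that. Your morpholino meets pre-mRNA too, so map its target onto genomic DNA.

If it straddles two exons, it can cause the intervening intron to be retained, even with only about twelve consecutive bases paired. The evidence for this is thin, and gives us neither a frequency nor a minimum match. If it sits entirely inside an internal exon, that exon may be skipped, start codon and all.

Some morpholinos do neither, so test yours by RT-PCR at the dose that gave the defect. Put primers in the exons flanking the junction or the targeted exon, adding an intronic primer for a long intron. Skipping shortens the product, while retention adds the intron's length.

Believe a longer band only if it survives DNase, requires reverse transcriptase and is enriched over control siblings. Sequence abnormal products, and measure correctly spliced RNA against a reference transcript, because decay can hide faulty messages. Finally, check splicing of close paralogues and reproduce the defect with a non-overlapping morpholino.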